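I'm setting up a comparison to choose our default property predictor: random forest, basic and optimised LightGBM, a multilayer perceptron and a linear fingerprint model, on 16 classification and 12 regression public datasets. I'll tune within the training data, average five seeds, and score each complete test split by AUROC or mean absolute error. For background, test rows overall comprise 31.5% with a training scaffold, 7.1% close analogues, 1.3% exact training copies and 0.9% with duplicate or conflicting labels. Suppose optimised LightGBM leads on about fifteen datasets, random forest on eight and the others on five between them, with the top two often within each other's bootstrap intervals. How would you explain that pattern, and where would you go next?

Let's start with what these models can learn. Tree ensembles handle sparse molecular features and their interactions well on modest datasets. A linear model misses those interactions, while a multilayer perceptron usually needs more data. Tuned boosting often gains a little over a random forest, whose averaging holds up well on small, noisy sets. So we would expect two close leaders.

Could memorisation be creating the lead? Exact copies and problem labels together make up at most 2.2% of test rows. Every model sees the same rows, so only the difference in how they handle them matters. If one model's error on those rows were better by half a typical error, overall MAE would shift by roughly 1%. That could flip a near tie, but random forests also memorise very well, and conflicting labels tend to penalise both. We have little reason to expect a systematic LightGBM advantage. A small dataset with concentrated duplicates could change winner without changing the overall picture.

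What about the shared scaffolds and close analogues? Sharing a scaffold doesn't give away a label, and predicting analogues is part of ordinary use. At 7.1%, close analogues are unlikely to drive the ranking, although these scores may overstate performance on entirely new chemistry.

We can therefore take the pattern at face value: optimised LightGBM is probably slightly better on average, random forest is close, and many individual wins are effectively ties. Fifteen against eight is not decisive alone, and overlapping intervals don't establish equality, so next we would examine paired differences on the same test molecules and summarise their size across datasets, separately for classification and regression. Rescoring saved predictions without the flagged rows is cheap and should change little. We would adopt optimised LightGBM as the default, keep random forest as the low-tuning alternative, and confirm both on a time split of our own compounds.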